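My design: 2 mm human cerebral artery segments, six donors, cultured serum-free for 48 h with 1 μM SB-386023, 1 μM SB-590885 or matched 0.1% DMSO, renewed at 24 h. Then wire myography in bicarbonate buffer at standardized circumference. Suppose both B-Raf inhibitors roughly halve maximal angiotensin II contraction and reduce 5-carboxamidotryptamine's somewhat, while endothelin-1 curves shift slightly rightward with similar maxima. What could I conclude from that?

Let's list what touches these arteries. Cutting and serum-free culture change receptor responses, wires can scrape endothelium, and DMSO can relax vessels at high concentrations. But 0.1% is low, and all arms share the solvent, medium change, buffer and standardized stretch, so none of those should create the difference.

Next we have two days of inhibitor. Could that injure the muscle, or linger and weaken contraction generally? If we had lost enough force capacity to halve the angiotensin response, endothelin's maximum should fall too, and it doesn't. We can confirm that in absolute force and with potassium responses. A subtler loss of coupling remains possible, because a strong agonist with receptor reserve can shift rightward while weaker ones lose their maxima. So we can't equate force with receptor number.

What else do the inhibitors do? They can hit other kinases, and Raf inhibitors can paradoxically activate ERK in wild-type cells. Agreement between two compounds makes an individual off-target effect less likely, though it can't exclude a shared one. ERK activation should tend to enhance these responses, which is opposite to what we see.

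We can therefore conclude that both inhibitors reduce receptor-mediated contraction in cultured human cerebral arteries, most clearly for angiotensin II, less for 5-carboxamidotryptamine, and only slightly in sensitivity for endothelin-1, with contractile capacity preserved. That reasonably supports a contribution from B-Raf signalling. To add that they prevent culture-induced receptor upregulation, we would need fresh segments, receptor measurements and phospho-ERK.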